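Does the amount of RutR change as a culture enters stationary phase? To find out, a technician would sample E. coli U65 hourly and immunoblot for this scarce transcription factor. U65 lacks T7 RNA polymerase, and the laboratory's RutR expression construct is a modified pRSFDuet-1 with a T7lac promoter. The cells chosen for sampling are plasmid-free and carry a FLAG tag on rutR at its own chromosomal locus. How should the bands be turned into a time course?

Start with what makes a band. Within the detector's linear range, its background-corrected intensity is proportional to the tagged protein loaded. That quantity equals the total protein in the lane multiplied by the share that is RutR. Dividing the band by the lane's total-protein signal therefore gives a measure of RutR abundance.

Next ask what sets that abundance. When U65 carries the modified T7lac plasmid, it makes RutR above the native level, and the amount follows IPTG even though T7 polymerase is absent. In those cells, one would blot an inducer series to learn what the plasmid supplies.

The sampled cells carry no plasmid. Their only rutR gene is the chromosomal one, under its own promoter, so the plasmid contributes nothing by any route. This is also the right source for a question about native amounts.

It follows that relative abundance at time t is (band at t ÷ total protein at t) divided by the same ratio for the first sample. Collect the hourly samples and plot that value against time.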